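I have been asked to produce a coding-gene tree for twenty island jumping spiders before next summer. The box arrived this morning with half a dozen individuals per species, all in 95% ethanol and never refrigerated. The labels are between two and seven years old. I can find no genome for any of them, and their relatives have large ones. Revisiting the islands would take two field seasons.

I'll try transcriptomes from this box first. Ethanol probably slows RNA decay by removing water, and broken transcripts still assemble. Thousands of shared single-copy orthologs and about 90% of BUSCOs, some perhaps partial, are realistic, whereas shotgun DNA would be mostly noncoding. With vouchers saved, I'll powder whole blotted spiders over liquid nitrogen, extract using 900 µl TRIzol and 8 µl glycogen, then amplify and sequence cDNA from the best preparations. Individual success is uncertain, so my pilot includes the oldest vial. Only repeated failures would justify another trip.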